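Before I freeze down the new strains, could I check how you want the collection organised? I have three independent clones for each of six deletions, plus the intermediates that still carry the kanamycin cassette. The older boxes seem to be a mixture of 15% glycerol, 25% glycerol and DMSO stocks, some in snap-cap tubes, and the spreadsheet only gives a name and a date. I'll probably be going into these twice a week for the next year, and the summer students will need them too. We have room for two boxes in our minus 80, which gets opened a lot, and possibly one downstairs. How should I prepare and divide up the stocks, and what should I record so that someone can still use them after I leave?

I'd make three sets: an untouched master downstairs, your working box upstairs, and a separate student box beside it. Eighteen clones plus intermediates and the parent will fit in one 81-place box. Put everything in the master and your own set, and give the students just the parent and one verified clone per deletion. If the downstairs space falls through, keep the master at the back upstairs, share the working box, and ask another lab to hold a backup.

Grow each strain from a verified single colony to late log or early stationary phase, using kanamycin only for the intermediates. Mix the culture equally with sterile 50% glycerol to give 25%, and freeze 1 ml portions in screw-cap cryovials. Fill all copies from the same culture, check that culture by PCR, and confirm that the final deletions are kanamycin sensitive and have lost any helper plasmid. Test a scrape from each strain after a week, before discarding the plates.

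For routine use, carry vials on dry ice and scrape the surface without thawing. Streak a fresh plate every week or two instead of subculturing, and replace any tired or suspect working vial from the master. The older glycerol and DMSO stocks are all acceptable, so just regrow, verify and refreeze the important ones, starting with the snap-caps.

Give every clone its own permanent number, on both the lid and a freezer-proof side label, and never pool independent clones. A different cap colour for the intermediates helps prevent mix-ups. In the shared spreadsheet, record the number, species, parent, full genotype, deletion coordinates, construction method, remaining scar or marker, and which intermediate each clone came from. Add growth conditions, verification primers and results, links to sequence files, cryoprotectant, date, your name, notebook reference and every box position. Mark the clone you use routinely, put a printed map and handling instructions on the freezer, and name someone to take over the list before you leave.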